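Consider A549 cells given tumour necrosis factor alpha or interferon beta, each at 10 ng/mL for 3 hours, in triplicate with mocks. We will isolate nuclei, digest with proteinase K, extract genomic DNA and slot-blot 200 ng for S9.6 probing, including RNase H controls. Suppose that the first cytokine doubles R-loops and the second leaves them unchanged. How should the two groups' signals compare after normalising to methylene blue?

I start with what reaches the membrane. RNA:DNA hybrids generally survive proteinase K and gentle extraction, and methylene blue corrects for the nucleic acid loaded, so the normalised signal should follow hybrid content.

My main worry is that S9.6 also binds double-stranded RNA. Could that fake a rise? The cytokine would have to add RNA signal comparable to the whole baseline hybrid signal. There is no infection here, isolating nuclei removes most cytoplasmic and mitochondrial RNA, and inducing interferon-responsive genes for three hours is unlikely to add that much duplex RNA. A constant background is more plausible, and it would shrink the fold change: if it made up a fifth of the mock signal, a true doubling would read as 1.8-fold. Either way, the RNase H controls would expose it, because that enzyme removes hybrids and spares double-stranded RNA.

So I expect tumour necrosis factor alpha to give roughly twice the mock signal, and interferon beta to stay at about the mock level, making the first group about twice the second. RNase H should bring all groups close to background. I would subtract any resistant signal and calculate the ratios from an unsaturated exposure.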